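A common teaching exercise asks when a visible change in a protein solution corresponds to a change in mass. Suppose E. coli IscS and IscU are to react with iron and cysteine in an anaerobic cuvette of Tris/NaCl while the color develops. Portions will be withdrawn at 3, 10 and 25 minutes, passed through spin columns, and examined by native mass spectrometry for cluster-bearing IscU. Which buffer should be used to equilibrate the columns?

Equilibrate the columns with ammonium acetate, the ordinary native MS buffer. An anaerobic 250 mM solution at pH 8 is suitable.

Acetate does inhibit IscS-driven cluster assembly on IscU. That becomes a problem when a reacting mixture is infused continuously, because the spray buffer must then sustain catalysis, and its inhibition can be mistaken for poor protein activity. Such experiments require an optical comparison of candidate buffers.

In this exercise, all the chemistry of interest takes place in the cuvette, in Tris/NaCl. Each portion meets acetate only after its reaction time has elapsed. The buffer merely has to carry existing cluster into the instrument, which it does well, whatever the cause of its effect on assembly. There is no reason to substitute ammonium formate.

Handle every portion promptly and in the same way, with oxygen excluded. Loosely bound iron may be lost on the column, so base the comparison on the cluster-bearing species. Spray the three samples in acetate with identical settings, and set the trend in cluster signal beside the development of color.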